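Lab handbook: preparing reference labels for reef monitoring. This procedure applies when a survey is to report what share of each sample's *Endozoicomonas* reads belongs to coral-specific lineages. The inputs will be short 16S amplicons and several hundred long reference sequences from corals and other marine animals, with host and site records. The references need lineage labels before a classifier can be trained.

1. Sort references by 16S copy type, keep the dominant one, and log losses by host. Genomes can contain divergent copies, which might cluster by copy instead of by organism. The filter is precautionary, with no established benefit.

2. Realign with outgroups and infer likelihood, parsimony and Bayesian trees, checking convergence of the last. Never take labels from one tree. Even after filtering, each pair disagrees on about two-thirds of its splits, and a classifier would carry those uncertain groupings into every reported percentage.

3. Record the relative Robinson-Foulds distances and build the strict consensus. This is the decisive step, because it retains only clades found by all three methods. Most structure disappears, but several host-specific clades remain.

4. Label a surviving clade coral-specific only if all its members come from corals of several species and sites. Keep the other references in the training set so that reads have alternatives.

5. Remove other copy types from the amplicons, then classify them. Naive Bayesian classification at 80% confidence is workable.

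6. Report shares of dominant-type reads for those labeled clades only. List unassigned reads separately, since they may be other lineages or merely uninformative.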